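An EEG researcher would naturally assume that peaks at multiples of a stimulus frequency all belong to the sensory response. Yet when listeners continuously rate a slowly swelling sound, the rating itself adds to those peaks. Their sum may mostly measure the task.

Any total can flatter the component it is named after, particularly a small one.

**Exercise**

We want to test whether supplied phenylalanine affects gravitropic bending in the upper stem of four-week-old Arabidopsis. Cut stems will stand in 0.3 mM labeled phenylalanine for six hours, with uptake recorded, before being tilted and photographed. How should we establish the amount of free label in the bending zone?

**Solution**

Uptake lumps together every fate of a compound, so any fate left out of the calculation swells the remainder. Here uptake corresponds to the summed peaks, the upper free pool to the sensory response, and label spent elsewhere to the task. Exposure could be overstated a hundredfold, and barely dosed tissue declared insensitive.

In these stems, free label drops roughly 20–30-fold beyond the first 2 cm, even though native phenylalanine is evenly spread. The lignifying base probably intercepts it. Subtracting an unfed consumption rate won't repair the estimate, partly because feeding seems to accelerate lignification.

Feed a parallel set, rinse it, and assay successive 2 cm segments for labeled and unlabeled phenylalanine. Use standards covering about 0.2–100 nmol/g fresh weight, centered near 4, and report the bending zone's own measured concentration as its exposure.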